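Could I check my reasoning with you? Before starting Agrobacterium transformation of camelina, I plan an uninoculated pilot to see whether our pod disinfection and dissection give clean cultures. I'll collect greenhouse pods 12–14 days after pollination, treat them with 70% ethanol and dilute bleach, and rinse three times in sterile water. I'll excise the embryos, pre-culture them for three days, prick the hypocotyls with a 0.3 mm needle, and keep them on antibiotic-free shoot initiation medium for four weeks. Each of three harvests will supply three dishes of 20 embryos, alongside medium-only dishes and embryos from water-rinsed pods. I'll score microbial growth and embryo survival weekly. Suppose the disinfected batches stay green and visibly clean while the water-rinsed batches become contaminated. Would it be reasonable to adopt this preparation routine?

What could make a contaminated culture look clean for four weeks? One candidate is disinfectant carried into the dish. If we start with roughly 1% hypochlorite and each rinse dilutes the clinging liquid about thirtyfold, three rinses leave less than one part per million. We then discard the pod wall and move a tiny embryo onto many millilitres of medium. That residue could hardly suppress microbes, and green, surviving embryos argue against serious chemical injury.

Next we can set microbial growth against the observation period. Ordinary bacteria and fungi show up on sugary plant medium within days. Even an organism doubling only once a day could pass through roughly 28 doublings, taking one cell to hundreds of millions. There is no antibiotic to hold it back, and pricking the hypocotyl gives internal organisms a route out while also testing the needle handling. Some endophytes could remain invisible, but you need workable, visibly clean cultures, which does not require proof of sterility.

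Could the pods simply have been clean already? Embryos inside intact pods often are, but contamination in the water-rinsed group would show that microbes are present and reach the cultures without disinfection. The medium-only dishes help separate that source from contaminated plates. With 180 treated embryos and no growth, we could put the contamination rate below roughly 2% if embryos behaved independently. Shared pods and dishes loosen that bound, although three harvests make one lucky batch an unlikely explanation.

Agrobacterium and selection will later add stresses of their own, and staying green does not establish that an embryo will yield transformed shoots. Those questions belong to the transformation experiment and do not weaken this test of preparation.

Given the outcome you describe, I would adopt the routine as planned. I am quite confident that the risk of false reassurance is low for pods of this age grown under these greenhouse conditions.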